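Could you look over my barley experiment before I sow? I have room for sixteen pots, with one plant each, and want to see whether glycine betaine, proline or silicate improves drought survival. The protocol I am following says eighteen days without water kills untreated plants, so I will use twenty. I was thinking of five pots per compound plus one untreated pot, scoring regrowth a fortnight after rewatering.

Pick your best candidate and randomize eight pots to it and eight to no treatment. That change matters most. The eighteen-day figure could come from one plant, and twenty days might leave half your barley alive unaided. In that case, your single control would die on a coin toss, and all three compounds would probably have survivors to their credit.

Before sowing, look up how many untreated plants support the protocol. If all n died, survival could still reach 1 − 0.05^(1/n) at one-sided 95% confidence, or 39% for six plants. If no number is given, regard lethality as unconfirmed. There is little evidence on how often such claims fail, so let your own controls answer that for your pots.

Dry both groups together, report the counts, and use Fisher's exact test. Eight per group will reveal only a dramatic benefit. To separate 90% survival from 50%, plan on about 26 per group across balanced batches.

Also decide now on an injury measurement for both groups, since regrowth can hide damage.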